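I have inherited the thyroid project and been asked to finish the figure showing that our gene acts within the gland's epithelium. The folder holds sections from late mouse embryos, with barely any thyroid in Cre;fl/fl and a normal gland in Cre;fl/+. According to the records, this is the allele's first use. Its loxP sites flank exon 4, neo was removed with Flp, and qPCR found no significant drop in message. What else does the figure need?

A quick legend would blame epithelial deletion for something the allele might do unaided. If those intronic insertions prevent protein production, the homozygotes are deficient everywhere, and I would see exactly these sections. Neither removing neo nor amplifying a scrap of message excludes that.

Above all, I need fl/fl embryos that never inherited Cre. I will intercross Cre-free heterozygotes, count homozygotes against the expected quarter, and stage-match them and their wild-type siblings to both Cre groups. I must collect early, while the rudiment is still there, since absent staining in an absent gland tells me nothing. Adjacent sections will go for in situ hybridization and immunostaining, once I have checked the antibody against paralogs. I will also look for the null's known defects in other organs.

If protein and gland are intact, I can keep the claim and add a lineage reporter. If the gland is reduced, I will report a weakened allele and attribute only further loss to Cre. If it vanishes regardless, my figure shows a constitutive hypomorph, and localization must await tissue-specific rescue or another allele.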